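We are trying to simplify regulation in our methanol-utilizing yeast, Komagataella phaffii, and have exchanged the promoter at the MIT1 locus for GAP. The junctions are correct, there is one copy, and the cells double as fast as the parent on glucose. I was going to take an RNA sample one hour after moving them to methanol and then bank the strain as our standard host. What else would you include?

Hold off on banking it. Expect reduced AOX1 and DAS expression and slower methanol growth, because one GAP-driven copy cannot match induced MIT1. A one-hour sample can hide this, since the native gene is still ramping up.

Add two-copy and three-copy strains, plus a deletion complemented under the native promoter. Sample activator and target RNA hourly from zero to four hours. Over several days, measure growth and assay formaldehyde with Nash reagent. Bank the strain with the fewest copies that matches the control on both. Two may suffice, but only keep GAP if you can forgo the normal response to methanol concentration.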